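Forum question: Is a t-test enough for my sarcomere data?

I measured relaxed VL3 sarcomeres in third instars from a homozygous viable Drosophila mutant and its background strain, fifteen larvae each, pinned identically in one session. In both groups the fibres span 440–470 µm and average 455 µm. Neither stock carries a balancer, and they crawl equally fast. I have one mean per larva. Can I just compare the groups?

**Best answer:** Yes. Such comparisons go wrong when one genotype is smaller, because sarcomeres lengthen with growth even among third instars. You would then restrict the same muscle to a shared fibre-length window, such as 400–500 µm. Your VL3 fibres already have the same range and mean, so size cannot explain a difference. Tubby, which shortens sarcomeres, is absent, and nothing suggests reduced activity, which can lengthen them.

Run your t-test on the larval means. The size trend varies between labs, and a quick scatterplot will show yours, but you needn't exclude anything.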